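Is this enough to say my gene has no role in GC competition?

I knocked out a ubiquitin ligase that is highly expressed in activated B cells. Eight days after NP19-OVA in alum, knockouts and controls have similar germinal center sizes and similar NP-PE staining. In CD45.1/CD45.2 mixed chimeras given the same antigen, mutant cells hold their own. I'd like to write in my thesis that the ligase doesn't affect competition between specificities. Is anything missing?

Your NP frequencies are the outcome of a race between hapten binders and carrier binders, and the conjugate sets the handicap. Nineteen haptens provide so much avidity that OVA binders get only a sliver of the GC. Even if your knockout strengthens dominance, there is almost nobody left to displace. Your chimeras inherit this ceiling, and they measure fitness between genotypes anyway.

Hold that sentence and repeat with sparser conjugates. Try about NP3-OVA, where OVA usually leads, and NP9-OVA, where NP leads but OVA remains substantial. Confirm that behavior for your own batches in wild-type mice.

Immunize both genotypes with each. On day 8, measure NP-PE and OVA tetramer binding among live B220+ Fas+ GL7+ cells, splitting the sample if both probes use PE. Calculate OVA/NP per mouse for NP3 and NP/OVA for NP9.

If both rise in knockouts, that supports a ligase that restrains whichever specificity is ahead. If the same antigen gains each time, look at naive precursor frequencies. Experience with this design is narrow, so confine your claim to the early response.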